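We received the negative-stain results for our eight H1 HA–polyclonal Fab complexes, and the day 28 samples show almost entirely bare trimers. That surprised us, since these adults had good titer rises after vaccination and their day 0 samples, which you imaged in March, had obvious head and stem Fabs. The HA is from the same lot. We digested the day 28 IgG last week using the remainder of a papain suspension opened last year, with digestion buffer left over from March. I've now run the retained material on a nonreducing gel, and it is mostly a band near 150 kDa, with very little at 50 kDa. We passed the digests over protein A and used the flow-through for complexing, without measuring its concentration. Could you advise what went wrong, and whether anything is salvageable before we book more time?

The digestion almost certainly failed. The 150 kDa band is intact IgG, which protein A would have captured, leaving very little Fab in your flow-through. The likeliest culprit is the March buffer, because its cysteine oxidizes and papain needs it for activation. The old papain may also have lost activity.

Your antibodies are probably recoverable if you kept the protein A resin and haven't stripped it. Elute with 0.1 M glycine at pH 2.5 to 3, neutralize immediately with Tris, and buffer exchange. Any retained digest can also be redigested. Otherwise, purify IgG from another 0.5 to 1 mL of serum.

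Make fresh buffer with 20 mM sodium phosphate, 10 mM EDTA and 20 mM cysteine added just before use, checking that the final pH is 7. Test old and new papain side by side on control IgG at 37 °C, sampling at five hours and overnight. If only the new papain works, discard the old suspension.

Before booking, confirm a strong Fab band near 50 kDa in the flow-through, measure its A280, and check HA binding by ELISA with an anti-Fab secondary. Then match the March complexing conditions, typically about 500 µg of Fab per 10 to 20 µg of HA overnight, followed by SEC. The bare trimers tell you nothing about the vaccine response yet.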